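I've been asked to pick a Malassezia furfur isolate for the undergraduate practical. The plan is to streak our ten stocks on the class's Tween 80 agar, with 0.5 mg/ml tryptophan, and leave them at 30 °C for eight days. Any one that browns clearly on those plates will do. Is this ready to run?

I'd be judging output on lean rations, where a missing nutrient can pass for inability. Fly larvae, for instance, ignore normally repellent bacteria on plain agar, probably because the underfed bacteria make no warning cues. Likewise, this agar can leave good indole producers pale, possibly for want of sulfur.

That could happen here, but it only misleads me if I take paleness as a verdict on the strain. I need one isolate that performs on the students' plates, and one that browns only elsewhere is no use to them.

So it's ready. I'll streak all ten as planned, compare them on day eight, and give the class a clearly brown one.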